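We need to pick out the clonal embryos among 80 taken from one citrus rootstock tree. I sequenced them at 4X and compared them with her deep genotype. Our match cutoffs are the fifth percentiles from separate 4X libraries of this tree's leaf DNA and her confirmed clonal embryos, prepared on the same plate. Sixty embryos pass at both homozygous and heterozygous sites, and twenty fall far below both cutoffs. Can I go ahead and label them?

Yes, you can. Clones can be mistaken for outcrosses when a mother matches her own DNA poorly at low coverage and is judged by a cutoff from other plants. Your cutoffs came from this very tree, at the embryos' depth and on their plate, so they already include her background error.

Label the sixty as probable clones and the twenty as outcrossed. About 5% of true clones should miss each cutoff by design, but that would not explain scores far below both. You need no further calibration.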